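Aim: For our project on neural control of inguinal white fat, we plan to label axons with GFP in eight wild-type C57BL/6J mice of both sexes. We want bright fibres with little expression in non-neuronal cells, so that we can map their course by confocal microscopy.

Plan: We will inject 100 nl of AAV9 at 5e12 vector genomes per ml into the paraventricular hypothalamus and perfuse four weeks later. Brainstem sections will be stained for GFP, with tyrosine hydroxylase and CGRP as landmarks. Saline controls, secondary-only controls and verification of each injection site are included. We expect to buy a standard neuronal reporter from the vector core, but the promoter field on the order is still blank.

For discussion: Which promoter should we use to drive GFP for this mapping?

Our injection goes into the paraventricular hypothalamus and our sections come from the brainstem, so the promoter has to work in central neurons and make enough GFP to fill their descending axons. Although the project concerns inguinal fat, we are not asking the virus to transduce sympathetic or sensory ganglia, or to avoid adipocytes. Doubts about how neuronal promoters behave in peripheral tissue therefore have little bearing on this order.

AAV9 enters glia as well as neurons, so much of our selectivity has to come from the promoter. CAG would be bright, but we would expect labelled astrocytes around the injection, and CMV adds a risk of silencing. CaMKII fragments are mainly chosen for forebrain excitatory cells and could sample the mixed paraventricular population unevenly. An oxytocin or vasopressin promoter would select a subset that we have no stated reason to prefer, and a Cre-dependent construct alone would give essentially nothing in our wild-type mice. Human synapsin 1 should express broadly in these neurons with little glial signal.

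The main argument against synapsin is that it may be weaker than CAG in thin, distant fibres. However, we are delivering 5e8 genomes into a small volume, allowing four weeks for GFP to accumulate and then amplifying it with antibody. Together those should give ample signal over the distance to the medulla, without a membrane tag or a second virus. Spread beyond the nucleus could add projections from neighbouring neurons, but a general neuronal promoter cannot prevent that, and we already verify every injection site. Our saline and secondary-only controls cover background staining.

Tyrosine hydroxylase and CGRP serve only as landmarks here, so the promoter does not need to be active in the cells that carry them. The resulting map will show paraventricular projections in general, with the fibres relevant to fat expected to be among them.

We should write human synapsin 1 on the form, order the core's standard AAV9 hSyn EGFP and go ahead as planned. We can be quite confident that it suits this mapping.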